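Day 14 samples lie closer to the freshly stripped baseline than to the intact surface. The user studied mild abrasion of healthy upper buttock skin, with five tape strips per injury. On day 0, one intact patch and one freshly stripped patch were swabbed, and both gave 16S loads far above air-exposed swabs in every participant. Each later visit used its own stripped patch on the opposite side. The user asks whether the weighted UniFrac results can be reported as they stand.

Discarding the stripped baseline as contamination would throw away a valid reference and could understate recovery. That concern applies when an injury removes nearly all the bacteria, which takes about 15 strips on the upper buttock. A fresh wound swab then mostly reflects background, and the deep baseline has to come from a separate patch stripped about 10 times.

Here the injury was only five strips, which leaves populated layers in place, as the measured loads confirm. The freshly stripped patch is a sound reference for the layer that was exposed.

Proceed with the existing analysis. For each participant, report the distance from every follow-up to both day 0 samples, and label the stripped reference as five strips deep. Movement toward a subsurface community by two weeks is plausible, although it does not prove that this community is the resident one. Return to the surface profile may come later.

Reports on depth limits and recolonization are mixed, so repeat the qPCR comparison with blanks whenever you change tape, pressure or body site.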